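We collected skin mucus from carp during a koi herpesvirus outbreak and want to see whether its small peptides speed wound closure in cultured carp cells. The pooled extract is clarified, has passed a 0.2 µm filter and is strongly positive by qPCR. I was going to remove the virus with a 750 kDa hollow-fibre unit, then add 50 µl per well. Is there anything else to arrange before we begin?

Arrange an infectivity test first. Such fibres can pass roughly 5% of oyster herpesvirus despite its size, and that remainder can kill injected oysters about as effectively as the original dose.

Try 500 kDa, recognising that its support is limited and comes from oysters. Calculate copies per well as permeate copies per ml times 0.05. Expose susceptible carp cells to permeate, feed or clean medium, watching for cell damage and increasing viral DNA. Refilter or lower the cutoff until infection is undetectable, and only then measure wound closure.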